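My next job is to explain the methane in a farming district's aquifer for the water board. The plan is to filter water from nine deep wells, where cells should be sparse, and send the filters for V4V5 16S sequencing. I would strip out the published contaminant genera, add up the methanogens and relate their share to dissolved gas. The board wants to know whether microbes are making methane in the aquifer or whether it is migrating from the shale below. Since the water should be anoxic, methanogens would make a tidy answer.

That answer needs the methanogens to live in the aquifer, and nothing in my plan tests this. Methanogen sequences occur in extraction blanks in subsurface work, possibly as laboratory contaminants. Any genus missing from the published list will get through my filter regardless of its source. Its percentage will rise too, since the new share is the old share divided by the fraction of reads kept. If I discard half the reads, I double it. I could end up explaining the gas with DNA that was never underground.

Here is what I need to do.

First, I'll take field blanks by passing sterile water through the tubing and filter holders at the wellheads, and collect any water used to service the wells. I can't count on these to settle every variant, but they cover steps that bench controls miss.

Second, I'll include three extraction blanks and a couple of no-template reactions, using the same reagent lots as for the filters. The facility's old blanks won't serve, because what appears in controls changes between projects.

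Third, I'll confirm that our V4V5 pair is designed to amplify archaea as well as bacteria, and use it on every tube. This matters most, as a control that can't detect methanogens tells me nothing about them. All blanks get sequenced, band or no band.

Fourth, before deleting anything, I'll set out the counts of each exact archaeal variant across wells and controls. Those that recur in the water and are missing from both field and laboratory controls are probable residents. Those at comparable levels in blanks stay unresolved, however anoxic the wells are, and so does any batch lacking suitable controls.

I'll cite only the probable residents as support for local methane production. If there are none, I'll tell the board that the sequencing does not identify the source of its gas.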